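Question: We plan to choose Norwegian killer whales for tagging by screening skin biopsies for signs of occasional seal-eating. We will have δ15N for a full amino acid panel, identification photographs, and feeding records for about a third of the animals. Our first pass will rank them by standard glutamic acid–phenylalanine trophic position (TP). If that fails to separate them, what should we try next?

Best answer: You are seeking a small change with a single subtraction. Subtracting a reference removes background only if the reference ignores the thing being studied. If it responds too, you subtract part of your evidence.

Phenylalanine appears to respond in these whales, running about 2‰ higher in frequent mammal-eaters from the same waters. The standard equation puts the animals about two levels too low, and Glu − Phe does not reliably detect occasional seal meals. A flat ranking could make you pass over exactly the whales you want.

For a plausible TP, switch to proline, with TP = 1 + (Pro − Phe − 3.1)/4.5. Labs get mixed results, and it can put species in the wrong order, so test it against your feeding records and compare only skin from this population. Even this TP is too coarse for occasional predation, however. Threonine is tempting because it is informative in teeth, but you cannot count on it in skin.

Choose your candidates by clustering instead. Take untransformed δ15N for alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine, and apply complete linkage to Euclidean distances. Let the whales with feeding records identify the clusters, expecting roughly three-quarters to match. Biopsy soon after the seal-hunting season, because skin records only recent months.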